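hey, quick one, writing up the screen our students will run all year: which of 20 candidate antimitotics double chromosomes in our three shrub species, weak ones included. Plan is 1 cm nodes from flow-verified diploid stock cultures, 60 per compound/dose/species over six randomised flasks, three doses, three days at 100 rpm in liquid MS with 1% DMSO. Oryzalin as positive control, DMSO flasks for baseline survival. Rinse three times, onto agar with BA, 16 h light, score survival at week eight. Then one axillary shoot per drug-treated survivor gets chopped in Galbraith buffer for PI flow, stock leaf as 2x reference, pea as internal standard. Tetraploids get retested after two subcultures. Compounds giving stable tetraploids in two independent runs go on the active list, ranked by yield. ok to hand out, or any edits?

Consider what a bud goes through here. It is cut, shaken under liquid for three days, then pushed to grow on BA for eight weeks. An antimitotic may double some dividing cells, but wounding and cytokinin-driven growth can occasionally produce tetraploid shoots too, especially through callus. A stock that reads diploid by flow may also contain rare doubled cells.

The DMSO buds share that history, yet we only score their survival. Since only drug-treated survivors reach the cytometer, every tetraploid gets credited to a compound. Each compound starts with 540 nodes. As a rough illustration, if 300 survive and background doubling is 0.2%, an inert compound has about a 45% chance of a hit per run and 20% of hitting twice. That could put four of twenty inert compounds on the list. Retesting after subculture will not remove them, because spontaneous tetraploids can be perfectly stable. Oryzalin shows that doubling is achievable, but weak candidates need a measured background.

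Other risks seem smaller. Shaking should keep the nodes aerated, the solvent flasks will reveal DMSO toxicity, and oryzalin will flag a species whose buds barely divide during exposure. Three rinses and weeks of growth should eliminate temporary mitotic arrest as a source of false peaks. Pea and stock leaf anchor the DNA scale, while retesting catches unstable chimeras. Sampling one shoot will miss some doubled sectors, but it gives a consistent measure of practical yield across hundreds of nodes.

I would make one edit before handing it out. Put DMSO survivors through the same shoot sampling, flow and stability retest in every species and run, accumulating at least as many as each compound contributes, and call compounds active only when they clearly exceed that rate. Background may prove negligible, but I am confident that leaving it unmeasured risks mistaking inactive compounds for the weak ones you want to find.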